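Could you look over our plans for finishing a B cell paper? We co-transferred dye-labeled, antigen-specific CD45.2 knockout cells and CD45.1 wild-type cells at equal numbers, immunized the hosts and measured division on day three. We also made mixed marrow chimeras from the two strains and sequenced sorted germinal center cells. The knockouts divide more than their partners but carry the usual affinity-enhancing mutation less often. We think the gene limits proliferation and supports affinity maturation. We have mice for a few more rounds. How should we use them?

Put about half of them into wild-type:wild-type mixes. Both of your conclusions assume that the CD45.1 cells behave normally beside knockouts. If the knockouts capture more T cell help, their partners could divide less and face stricter selection, producing both observations with little change in the knockouts themselves. Partner shifts have been seen with HVEM-deficient B cells, but that is one receptor, and the explanation involving help is unproven.

First, set up knockout:reference and wild-type-littermate:reference groups side by side for each assay. Draw the CD45.1 reference from a single preparation, and keep allotypes, ratio, cell dose and immunization identical. Balanced groups matter because you will rely on comparisons between mice, which lack the precision of pairing.

Second, record the highly divided fraction, mutation frequency and absolute number for each population on its own. A knockout-to-reference ratio hides which side moved.

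Third, graph all four populations for each readout. Label the knockout mean M, its partner Rm, the littermate mean W and its partner Rw.

Fourth, calculate these differences with confidence intervals, using the mouse as the replicate and blocking by experiment.

- M − W gives the change in knockouts under competition.
- Rm − Rw gives the change in their wild-type neighbors.
- (M − Rm) − (W − Rw) gives the corrected competitive gap.

Base the paper on the first two. The third combines them, so even this corrected figure could be mostly a wild-type response. For instance, if mutation frequency is similar in M and W but raised in Rm, your apparent maturation defect is a gain in the partners.

Finally, verify that W and Rw agree and that any partner shift appears in successive rounds. A nonsignificant Rm − Rw does not establish stability unless its interval excludes a meaningful share of the gap. If mice remain, raise the knockout fraction to see whether the shift grows, and run unmixed groups to learn whether the phenotype needs wild-type competitors.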